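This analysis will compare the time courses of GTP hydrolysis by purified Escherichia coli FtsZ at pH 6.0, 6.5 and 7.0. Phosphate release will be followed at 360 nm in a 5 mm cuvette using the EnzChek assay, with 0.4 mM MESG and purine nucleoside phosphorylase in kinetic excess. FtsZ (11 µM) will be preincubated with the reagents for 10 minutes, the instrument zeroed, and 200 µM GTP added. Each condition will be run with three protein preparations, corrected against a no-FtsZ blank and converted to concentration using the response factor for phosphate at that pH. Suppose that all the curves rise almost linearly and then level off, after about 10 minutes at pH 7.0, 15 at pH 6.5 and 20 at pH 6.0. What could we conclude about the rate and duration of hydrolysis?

Complete hydrolysis would release 200 µM phosphate, above the kit's usual limit of about 150 µM, which raises the question of whether the plateaus belong to the assay. However, that limit applies with 0.2 mM MESG. Our 0.4 mM is twice what the GTP can consume, and the 5 mm path keeps the absorbance rise to roughly 1.1 at most, which is readily measurable. Lower pH reduces the signal, moving it further from optical saturation, and the separate response factors correct for this. With phosphorylase in excess, the curves will track hydrolysis throughout.

We would therefore conclude that FtsZ hydrolyses GTP at a nearly steady rate until the supply is largely spent, and that lowering the pH slows hydrolysis and prolongs it. Taking the plateaus as about 200 µM, the rates would be roughly 20, 13 and 10 µM per minute at pH 7.0, 6.5 and 6.0, or 1.8, 1.2 and 0.9 GTP per FtsZ per minute. Reported rates will come from the fitted slopes. A one-unit fall in pH thus roughly halves the rate and doubles the duration.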